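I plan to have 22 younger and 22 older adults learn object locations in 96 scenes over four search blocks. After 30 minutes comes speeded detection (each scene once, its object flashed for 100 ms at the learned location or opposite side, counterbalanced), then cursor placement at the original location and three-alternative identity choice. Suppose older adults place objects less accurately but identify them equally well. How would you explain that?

I start by asking what, besides memory for the original learning, separates the groups at the final test. Both have seen every object again during detection, half in the wrong place. Counterbalancing equates that exposure, but its effects would not cancel if older adults were more easily misled by it.

How strong could that be? A single 100 ms flash, seen while concentrating on a speeded response, competes with four rounds of actively finding the object. I would expect a modest nudge. To create the whole age difference, it would have to mislead older adults considerably more often, and it would leave a signature: a deficit concentrated in opposite-side scenes, with placements near the flashed position. Scenes flashed at the learned location provide a comparison without misleading information. The flash might refresh those memories a little, but I doubt that it would manufacture an age gap there.

Cursor control also differs with age. With unhurried responses, though, pointing error should be a few millimetres, against memory errors that are probably centimetres. A few trials clicking visible targets would size that contribution.

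Then I consider the comparison between tests. Choosing among three objects can be done on familiarity, whereas placement demands precise recall of an object's link to a scene. Equal identity scores would say little if both groups were near ceiling, and even below ceiling the tests differ in retrieval demands as well as content.

My explanation would be that older adults have less precise or less accessible memory for where objects belonged, while retaining enough to recognise them, as expected from age-related weakening of detailed associative memory. I would report placement separately for the two flash conditions, expecting a deficit in both, and check final-block search performance to see whether it began during learning. I would describe identity recognition as preserved on this test, without claiming that ageing affects only spatial memory.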